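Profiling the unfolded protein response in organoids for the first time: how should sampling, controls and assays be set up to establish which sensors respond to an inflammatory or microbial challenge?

Start with a time course measuring each sensor separately.

1. Sample at 0, 1, 2, 6 and 24 hours, using three donors or independent cultures, matched for size, differentiation and feeding.

2. Include time-matched mocks, thapsigargin (0.5 µM, 4 hours), and a challenge marker such as CXCL8. For microbes, add an inactivated control and ensure access to the relevant epithelial surface.

3. Use qPCR for IRE1 (spliced versus total XBP1, DNAJB9), PERK (CHOP, GADD34) and ATF6 (HSPA5, SEL1L), with two stable references and a parallel viability assay. Lyse directly in the matrix to avoid dissociation stress.

4. Blot phosphorylated and total IRE1, since infection can activate its kinase without inducing splicing. This varies between systems, so check yours. If only phosphorylation rises, measure the splicing ligase RTCB and test whether IRE1 knockdown reduces JNK activation.

5. Confirm responses at their peak with 4µ8C for IRE1 (RNase only), AMG PERK 44 for PERK and Ceapin-A7 for ATF6, since targets overlap. Blot for PERK activation too, because other eIF2α kinases also induce CHOP.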